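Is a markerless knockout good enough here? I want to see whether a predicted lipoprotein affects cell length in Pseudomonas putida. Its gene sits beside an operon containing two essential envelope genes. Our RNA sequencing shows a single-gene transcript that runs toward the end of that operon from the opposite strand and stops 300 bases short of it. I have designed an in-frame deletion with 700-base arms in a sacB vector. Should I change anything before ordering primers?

Go ahead with your design. In-frame deletions can cause trouble when essential genes follow the target in the same operon, because the missing DNA may have held a promoter or stabilized their message. That is when a retained resistance cassette, with its promoter facing downstream, is worth considering. Your gene has its own transcript and lies beyond the operon's end, so those essential genes do not rely on it for transcription. Counterselect on sucrose as usual, confirm the deletion and vector loss by PCR, and complement any change in length.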